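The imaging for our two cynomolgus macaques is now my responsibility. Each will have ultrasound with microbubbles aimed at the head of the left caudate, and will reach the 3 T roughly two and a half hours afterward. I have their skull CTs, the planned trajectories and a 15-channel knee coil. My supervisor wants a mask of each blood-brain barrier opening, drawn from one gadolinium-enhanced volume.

I should expect faint, scattered leakage surrounded by vessels that still carry contrast. That calls for both a quiet background and dark blood. MPRAGE could bury the patches, and FLASH would tempt me to count vessels among them. The decision that matters most is therefore to use T1-SPACE, a variable-flip-angle 3D turbo spin echo in which flow loses signal.

I will collect MPRAGE before injection, for registration. Then I will load the T1 preset and enter TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic resolution and a 128 × 128 × 96 mm field of view. The dose is 0.2 mL/kg of a 0.5 M agent. Repeated pilot scans will settle the delay after injection, which I will then hold fixed.

Before drawing, I must see dark large vessels and no matching foci in the right caudate. I will search each entire trajectory, including the putamen.

Other groups have had uneven success, so I will verify the choice against a post-contrast gradient echo image in both animals.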